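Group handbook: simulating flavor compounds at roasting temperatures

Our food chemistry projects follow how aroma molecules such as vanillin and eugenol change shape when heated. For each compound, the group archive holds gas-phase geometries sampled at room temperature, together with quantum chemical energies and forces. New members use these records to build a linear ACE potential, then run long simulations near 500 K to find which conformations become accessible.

A bound molecule lies far lower in energy than its separated atoms, yet room-temperature snapshots never display that gap. ACE takes its separated-atom limit from the one-body terms. Basing them on the average energy closes the gap and can turn unvisited torsional barriers into sinks. Steps 1 to 3 therefore matter most.

1. Obtain E0(Z), the energy of each element's lone atom in its ground spin state. Use the archive's settings so that the energies are comparable.
2. Calculate E_bind = E_total − Σ_Z N_Z E0(Z), with N_Z the number of atoms of element Z. Look for several negative eV per atom. Never center these values or fit an intercept, since either discards the well depth.
3. Freeze the one-body terms at E0(Z) and train on both energies and forces. Centered or force-only fits test slightly better but extrapolate worse. If the program subtracts references itself, give it raw totals to avoid subtracting twice.
4. Apply an inner cutoff to the many-body basis to prevent oscillations at unsampled short distances. Include a low-degree pair basis to provide repulsion.
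5. Minimize ‖Ψc − t‖² + λ‖Γc‖² for weighted design matrix Ψ, coefficients c and weighted targets t. Give diagonal Γ the entries Σ(n^p + l^p), summed over each function's radial and angular indices. This approximates the pth derivative and penalizes roughness.
6. Select λ and p using validation errors plus reference torsion and stretch scans beyond the sampled range. Removing false dips is worth some force accuracy.
7. Test new scans, run the potential at 500 K, and recompute snapshots quantum chemically. The benefit for hot dynamics is only inferred from limited scan evidence, so this check is required.

Errors will still grow with temperature, and adding hotter training frames helps only partly. Quantitative dissociation energies require training on the fragments.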